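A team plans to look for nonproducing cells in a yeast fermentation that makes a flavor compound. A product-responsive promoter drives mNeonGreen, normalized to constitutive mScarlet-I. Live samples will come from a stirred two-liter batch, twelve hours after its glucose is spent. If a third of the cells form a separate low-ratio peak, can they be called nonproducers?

Production is being inferred from light, under conditions that could affect the light source. Whatever weakens emission will be booked as a change in the quantity of interest. Chemists meet this when a DNA-binding polymer dims their indicator dye directly and so appears to shield DNA better than it does.

Here the spent culture could be dimming the green protein, causing productive cells to be written off.

Glucose exhaustion leaves only part of a yeast population strongly acidic. This probably quenches mNeonGreen, while mScarlet-I resists despite its similar listed pKa, so the second peak alone establishes nothing about promoter activity. Rebuild the sensor with mScarlet-I as its output, revalidate it with a known stimulus, and divide red by forward scatter in unbudded singlets. Consider nonproducers only if a low group persists.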